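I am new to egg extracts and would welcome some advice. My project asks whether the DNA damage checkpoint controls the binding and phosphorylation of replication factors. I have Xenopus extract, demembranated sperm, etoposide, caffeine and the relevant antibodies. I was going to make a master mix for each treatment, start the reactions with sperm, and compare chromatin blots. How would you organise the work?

Leave etoposide out of the master mix and give the nuclei about half an hour to form. Topoisomerase II loads quickly onto decondensing sperm, where 300 µM etoposide traps it. Nuclei then remain small and carry less Cdc7, even with the checkpoint blocked.

Run the reactions at 23 °C and look for decondensed, assembled nuclei before adding drug or vehicle. Extracts differ in speed, and replication begins soon after assembly, so watch each one.

Other groups have had mixed results, which makes a pilot worthwhile. Treat at 0, 15 or 30 minutes, each with or without 5 mM caffeine, and isolate chromatin at 40, 60 and 90 minutes, always counting from sperm addition. Measure the nuclei and blot topoisomerase II, Cdc7, Mcm4 and protein phosphatase 1 (PP1). Waiting should normalise size, reduce trapping and preserve Cdc7. Establish separately that the checkpoint still fires.

For Mcm4, divide the band at half its height. Percentage hyperphosphorylation is 100 × upper-half signal / whole-band signal.

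Then ask what caffeine rescues. If the shift returns but Cdc7 does not, report checkpoint-independent Cdc7 loss alongside checkpoint-dependent loss of phosphorylation. The fall after early treatment probably needs both reduced kinase and checkpoint-recruited PP1, because a normal Cdc7 supply outruns the phosphatase. Rescue demonstrates necessity without demonstrating sufficiency.

You can reveal the checkpoint's contribution in properly assembled nuclei by pairing 100 µM aphidicolin with a partly inhibitory dose of the Cdc7 inhibitor PHA-767491, titrated around 0.75 µM. The shift should almost vanish unless caffeine is present.

Finally, watch dephosphorylation itself by giving 50 µM PHA-767491 at 60 minutes and sampling for three minutes. Etoposide samples should lose most of their shift, and controls much less. Inhibitor-2 at 1.2 µM tests PP1's role and should recover the shift, although replication stays blocked.

When writing up, describe the link between poor assembly and low Cdc7 as an inference.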